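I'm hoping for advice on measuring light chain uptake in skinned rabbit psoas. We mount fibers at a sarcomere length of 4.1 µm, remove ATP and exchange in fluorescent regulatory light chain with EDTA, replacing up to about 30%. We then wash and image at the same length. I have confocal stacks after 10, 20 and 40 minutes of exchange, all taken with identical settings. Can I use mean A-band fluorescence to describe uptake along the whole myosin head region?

Yes, the A-band mean should serve. It can hide regional differences when rigor exchange takes place with only part of each thick filament overlapped by actin. Around 2.6 µm, for instance, the exposed region near the filament center tends to collect more label, apparently because protein gets in more easily there.

Your fibers were stretched beyond overlap. Thin filaments about 1.1 µm long end 4.1/2 − 1.1 = 0.95 µm from the M-line, whereas thick filaments reach only about 0.8 µm. All the heads were therefore outside overlap throughout the exchange.

Draw a box of fixed size around each A-band, at a consistent depth in the fiber. Subtract background measured in unlabeled fibers, average the boxes for each fiber, and plot those means against exchange time. Calibrate against a gel if you want percent replacement. You need no correction for individual zones.

Evidence on regional labeling is mixed across labs, so take a quick look at your own profiles. Confirm the sarcomere length in the imaged segment, and check that a few A-bands resemble uniformly labeled arms softened by optical blur.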